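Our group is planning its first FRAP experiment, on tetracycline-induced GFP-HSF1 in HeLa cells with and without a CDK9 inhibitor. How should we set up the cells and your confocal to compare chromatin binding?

Compare recovery in equally dim nuclei, since overexpression can mask binding.

1. Seed on glass-bottom dishes and induce minimally overnight. Image in phenol red-free medium at 37°C with CO2.
2. Compare vehicle with inhibitor after one hour, with and without heat shock (42°C, 30 minutes), since unstressed HSF1 binds little chromatin. Include GFP-NLS as a diffusion control.
3. Use a 63x objective, low 488 nm power and frames every 50 to 100 ms.
4. Record 20 frames, bleach a 2 µm nucleoplasmic spot briefly at full power, and follow for 60 seconds or until recovery plateaus. Measure stress bodies separately.
5. Collect 20 cells per condition on three days, with identical settings and timing.

Subtract background, normalise to whole-nucleus and prebleach intensity, and compare half-times and immobile fractions. Slower recovery suggests more binding.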